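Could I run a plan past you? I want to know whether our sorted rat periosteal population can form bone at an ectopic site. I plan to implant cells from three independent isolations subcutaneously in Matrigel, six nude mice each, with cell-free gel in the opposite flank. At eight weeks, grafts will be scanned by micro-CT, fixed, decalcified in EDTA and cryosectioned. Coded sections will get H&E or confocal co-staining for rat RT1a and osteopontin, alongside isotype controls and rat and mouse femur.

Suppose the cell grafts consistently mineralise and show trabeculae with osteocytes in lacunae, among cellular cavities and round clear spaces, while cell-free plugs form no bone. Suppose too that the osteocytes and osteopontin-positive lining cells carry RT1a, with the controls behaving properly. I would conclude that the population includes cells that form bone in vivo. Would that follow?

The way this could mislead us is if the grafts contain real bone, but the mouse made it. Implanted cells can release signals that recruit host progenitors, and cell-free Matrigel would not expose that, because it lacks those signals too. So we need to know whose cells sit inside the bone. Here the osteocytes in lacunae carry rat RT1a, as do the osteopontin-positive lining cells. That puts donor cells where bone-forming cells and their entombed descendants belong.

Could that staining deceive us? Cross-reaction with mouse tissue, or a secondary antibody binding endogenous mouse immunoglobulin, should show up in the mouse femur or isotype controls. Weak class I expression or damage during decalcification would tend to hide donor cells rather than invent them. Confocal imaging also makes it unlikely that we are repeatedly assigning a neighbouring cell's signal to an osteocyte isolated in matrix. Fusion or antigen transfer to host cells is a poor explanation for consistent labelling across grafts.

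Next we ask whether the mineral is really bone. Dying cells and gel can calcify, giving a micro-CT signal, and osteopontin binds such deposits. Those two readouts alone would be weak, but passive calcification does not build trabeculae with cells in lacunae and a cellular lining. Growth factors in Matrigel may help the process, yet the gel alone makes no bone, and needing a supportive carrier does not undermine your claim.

Finally, does it matter what the round clear spaces and cellular cavities are? In a Matrigel graft, empty-looking holes could be residual gel as well as fat, and crowded cavities need not be marrow. We could go wrong by reporting fatty marrow or multipotency from H&E alone. Your conclusion, however, names only bone, and the fact that settles it is that the osteocytes inside mineralised trabeculae carry rat RT1a, with the species controls behaving properly. That holds whatever fills the spaces between them.

I would go ahead as planned, describing the spaces and cavities without assigning them an identity. With those findings from three isolations, you can conclude that the population includes cells that form bone in vivo.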